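Gene searches of stool DNA are used to judge whether gut bacteria can convert bile acids. In short bowel syndrome, several pathway genes turn up even when the products are nearly absent, probably because other bacteria carry similar genes. A majority vote then overcalls the capacity, so calls need checking against measured bile acids.

The general difficulty is that a signature can be convincing in familiar samples and have other owners in unfamiliar ones.

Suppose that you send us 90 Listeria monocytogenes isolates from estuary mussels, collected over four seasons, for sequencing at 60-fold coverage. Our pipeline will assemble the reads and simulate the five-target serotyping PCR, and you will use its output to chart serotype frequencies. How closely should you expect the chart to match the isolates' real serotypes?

The software infers a trait from a few genes, in a population that may hold unsurveyed carriers of them. Its targets stand where the bile acid genes stood, and serotype is the trait. Expect accurate calls for most common clones, but possibly too much 1/2b and too little 4b and 1/2a. Unlike the stool search, this one finds exactly the right genes, so stricter matching won't help.

The profile of prs plus LMOf2365_2059 alone is not confined to 1/2b, 3b and 7. Serotype 4b strains of sequence type 782 give it because they lack LMOf2365_1900, as do 1/2a strains that have lost lmo0737 and acquired LMOf2365_2059. Both occur in surface water, which makes mussels worth checking. A bench PCR would reproduce the error. Before charting these isolates, ask us to cluster their core genomes with references of known serotype, and take the serotype from that.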